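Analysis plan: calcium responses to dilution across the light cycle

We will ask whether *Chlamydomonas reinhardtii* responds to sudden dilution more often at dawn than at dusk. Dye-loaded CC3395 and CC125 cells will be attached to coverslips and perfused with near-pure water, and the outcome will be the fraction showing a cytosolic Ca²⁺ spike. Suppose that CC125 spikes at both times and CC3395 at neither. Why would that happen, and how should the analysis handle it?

This pattern is expected. Wall-deficient CC3395, like cw15, produces no detectable spikes under this shock, while roughly half or more of walled cells respond. The reason is unresolved: wall-membrane contacts might help sense dilution, or the mutants' background or physiology might raise their trigger threshold.

The dawn-dusk comparison will therefore rest on CC125, with cell numbers allowing for a third to a half staying silent. We will switch from buffer to deionized water plus 50 µM CaCl₂ at 3 ml/min, recording Oregon Green BAPTA and Texas Red dextrans in the cell body every 250 ms.

Traces must have a signal-to-noise ratio of 10 or better. A responder will be any cell whose smoothed, baseline-corrected green/red ratio rises by over 3% for at least two consecutive frames. Buffer-to-buffer switches will be scored identically at each time.

We will not pool the strains, since CC3395 would pull both fractions toward zero and shrink any difference. Its traces will be reported separately, and the effect of time of day will be estimated from CC125 alone.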